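A glance at the neat muscle of steroid-treated zebrafish larvae would suggest that the drug had done no harm. Yet fibres detach when the larvae are warmed into activity. Idle animals probably never pull hard enough to expose the fragility.

Equally deceptive is a protease engineered to destroy tagged mitochondrial proteins in adenine-requiring yeast. It appears inactive until the cells exhaust their adenine, for reasons still unexplained. In each case, a negative observation holds only for the easy conditions in which it was made.

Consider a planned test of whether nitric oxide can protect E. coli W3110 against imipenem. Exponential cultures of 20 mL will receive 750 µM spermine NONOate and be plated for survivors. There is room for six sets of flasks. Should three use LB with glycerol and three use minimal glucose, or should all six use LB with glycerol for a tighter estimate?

The second design never leaves conditions of plenty, in which spare capacity can conceal a treatment's effect. Broth is the counterpart of idleness in the fish and ample adenine in the yeast. It probably allows the bacteria to preserve their proton motive force, and hence their susceptibility, when respiration is inhibited. Six replicates would yield a precise underestimate of what nitric oxide can do.

The divided design is better, because protection that is slight in broth can be strong in minimal salts with 0.4% glucose. Hold dose, density and aeration constant. In both media, include roughly 50 µM CCCP, an uncoupler, as a positive control, and assess membrane potential with DiSC3(5) after 15 minutes. Calculate protection separately for each medium, against its own drug-only arm.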